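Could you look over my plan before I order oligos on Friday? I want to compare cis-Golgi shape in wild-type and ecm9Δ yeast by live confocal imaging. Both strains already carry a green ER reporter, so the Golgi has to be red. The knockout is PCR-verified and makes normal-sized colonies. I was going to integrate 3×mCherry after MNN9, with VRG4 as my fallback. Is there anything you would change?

I would replace both targets and order primers for YOL107W.

Normal colonies don't guarantee that ecm9Δ will accept tagged Mnn9 or Anp1, and you may never recover the strain. These enzymes also depend on recycling and are reduced in this mutant's Golgi, so missing dots could simply be poorly labeled cisternae. Shrinking the tag won't cure that. Your fallback, Vrg4, feeds the same mannosylation pathway.

Yol107w accepts C-terminal 3×EGFP in both backgrounds. That experience comes from Golgi purification, so you must establish a red fusion's brightness, tolerability and cis specificity yourself.

Transform mutant and wild type on the same day, with SEC7-3×mCherry as a separate control. If the only empty plate is your candidate in the mutant, suspect a genetic interaction and pick another protein. Distrust rare survivors, which may have suppressors or shortened tags.

Then, in strains without the ER reporter, check overlap with Anp1 in wild type and compare with Sec7 in both. Quantify whole-cell and punctate signal before scoring shape, and confirm that putting ECM9 back reverses any change.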